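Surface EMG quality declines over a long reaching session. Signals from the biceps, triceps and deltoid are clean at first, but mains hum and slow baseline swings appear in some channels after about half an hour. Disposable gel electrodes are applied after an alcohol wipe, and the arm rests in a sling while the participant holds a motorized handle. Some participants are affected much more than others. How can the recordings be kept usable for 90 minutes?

My best bet is that some electrodes are lifting as sweat and repeated movement loosen the adhesive. Uneven contact lets in mains hum, while movement at the gel produces slow swings. Differences in sweating would explain why some participants fare worse.

When a channel deteriorates, check these in order:

1. Press on each electrode. If the signal cleans up, contact is the problem. Next time, shave if needed, abrade lightly with prep gel, clean the skin and let it dry fully. Use freshly opened Ag/AgCl electrodes made for exercise testing, secure them with breathable tape, and keep the room around 20 °C.

2. Lift the arm clear of the sling, then gently wiggle the leads. If either changes the noise, suspect rubbing or cable pull, especially at the triceps. Pad or reposition the sling so it clears the electrodes, and tape a slack loop in each lead.

3. Replace the reference electrode, doing this first if several channels fail together. Put it on a bony site away from straps, such as C7 or the opposite acromion.

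4. Switch off the robot's motors briefly. If the hum drops, route the leads away from its power cables and have its grounding checked. This alone wouldn't explain the baseline swings.

Before recording, allow five to ten minutes for the electrodes to settle, and aim for similar impedances within each pair, ideally below 10 kΩ. Record a few seconds of rest every ten minutes to catch deterioration early. Outline the electrodes with a skin marker so replacements go in the same place, and record a standard contraction at the start and after any swap, because amplitude can change.

For residual noise, a 20 Hz high-pass filter removes most drift, and a narrow 50 or 60 Hz notch is a fallback, though neither rescues clipped signals. Pilot the full 90 minutes on one of your worst affected participants. If that still fails, try active electrodes or schedule replacements during breaks.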